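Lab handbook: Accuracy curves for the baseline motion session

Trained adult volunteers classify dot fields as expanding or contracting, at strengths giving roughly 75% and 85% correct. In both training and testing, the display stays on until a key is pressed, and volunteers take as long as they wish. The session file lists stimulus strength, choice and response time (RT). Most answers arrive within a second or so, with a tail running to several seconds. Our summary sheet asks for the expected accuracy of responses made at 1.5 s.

Late accuracy needs special treatment when people have learned a response deadline that presses on their natural RTs. Even an unpenalized one can make them settle for progressively less evidence, leaving few omissions and roughly chance accuracy as time expires. Here the display waits for the volunteer. The 1.5 s mark exists only on our summary sheet, so nobody can be hurrying to meet it. Use the ordinary fixed-bound analysis.

1. Count trials for each volunteer and strength, and apply the usual exclusions for anticipations and interruptions. These responses do not reflect the motion judgement and can distort the fit.

2. Keep valid responses slower than 1.5 s. They belong to the same distribution and help constrain its tail.

3. Plot accuracy against RT in quantile bins, separately for each strength. This gives you a direct view of the data to hold the model against.

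4. Fit a fixed-bound diffusion model with a mean drift for each strength, a boundary separation, a non-decision time and across-trial drift variability. Include the variability because trials with weak drift tend to be both slower and less accurate. Some decline with RT is therefore unremarkable.

5. Calculate each volunteer's predicted accuracy for responses at 1.5 s, and report the group mean and confidence interval by strength. There are observations on both sides of that time, so no extrapolation is needed. An above-chance value is reasonable, and nothing calls for forcing it to 50%.

6. Overlay the predictions on the observed accuracy bins and RT distributions. Laboratories disagree about how widely evidence requirements stay constant, so check the fit in your own session, particularly in the slow tail. If it is adequate, enter the estimates on the sheet.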